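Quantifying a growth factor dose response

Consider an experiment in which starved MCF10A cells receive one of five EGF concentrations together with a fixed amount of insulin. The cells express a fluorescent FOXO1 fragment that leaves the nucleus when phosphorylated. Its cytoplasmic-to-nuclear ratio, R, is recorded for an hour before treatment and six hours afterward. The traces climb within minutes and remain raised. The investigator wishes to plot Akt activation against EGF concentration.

Although peak height seems the natural measure, it tends to exaggerate Akt's contribution. For approximately the first hour, some reporter export is independent of Akt. The kinases responsible are unconfirmed. Fully inhibited cells therefore show a passing rise before their traces fall and remain low. Because stimulation itself produces this rise, baseline correction does not eliminate it.

The measurement interval should instead be chosen pharmacologically. Alongside unstimulated cultures, stimulate cultures pretreated with vehicle or with either of two distinct Akt inhibitors. Using population median changes from baseline, compute

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t).

The usable interval begins when f remains near zero for both inhibitors, and 90-360 minutes is a reasonable starting choice. For each cell, subtract the pretreatment median from the median over that interval, and plot these scores against dose. Flattening at high doses may reflect reporter saturation.

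The one-hour boundary is established for only one combination of reporter, cell line and stimulus, and must be checked when any of them changes. Earlier Akt activity requires an independent assay, such as PRAS40 phosphorylation.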